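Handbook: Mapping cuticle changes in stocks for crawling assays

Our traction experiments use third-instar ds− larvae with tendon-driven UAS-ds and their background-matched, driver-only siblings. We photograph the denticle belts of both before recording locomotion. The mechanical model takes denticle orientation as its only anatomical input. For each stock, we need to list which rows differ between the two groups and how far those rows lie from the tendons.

Compare the expressing larvae directly with their siblings.

1. Score each row blind as (anterior − posterior)/all denticles, so that denticle number does not distort the comparison.
2. Estimate group differences with intervals across larvae, because animals are the replicates.
3. List every reliably altered row, since the model uses orientation whatever its cause.

An expressing ft− control with its own baseline is needed when distant shifts are attributed to Ds–Ft signalling. This map makes no such attribution, and subtracting that control would discard real anatomical differences.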